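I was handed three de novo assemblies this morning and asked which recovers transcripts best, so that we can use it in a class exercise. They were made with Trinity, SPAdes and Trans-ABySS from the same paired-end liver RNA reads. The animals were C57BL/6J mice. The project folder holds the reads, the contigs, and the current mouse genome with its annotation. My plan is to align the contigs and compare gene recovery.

Do I need to balance RSEM-EVAL against TransRate? That matters without a genome, when read-based scores stand in for the truth: the first can forgive duplication and false joins, and the second fragmentation. Even then reports are mixed, and I would check both rankings myself. But these mice are the reference strain, with excellent annotation, so I can measure recovery and errors directly. My plan stands. I'll apply one length cutoff, run rnaQUAST against the genome and annotation, and choose the assembly with high full-length recovery and few misassemblies.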